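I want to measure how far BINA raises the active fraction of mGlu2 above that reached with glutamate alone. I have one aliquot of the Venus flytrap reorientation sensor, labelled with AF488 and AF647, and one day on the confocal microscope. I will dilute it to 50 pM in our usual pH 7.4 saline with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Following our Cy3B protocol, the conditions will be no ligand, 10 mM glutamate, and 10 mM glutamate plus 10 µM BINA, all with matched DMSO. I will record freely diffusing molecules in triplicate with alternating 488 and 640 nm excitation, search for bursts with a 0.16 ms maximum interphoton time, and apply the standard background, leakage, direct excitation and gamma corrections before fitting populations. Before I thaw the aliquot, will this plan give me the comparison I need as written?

There has to be room above the glutamate response for BINA to show anything. Ten millimolar glutamate saturates binding, but in this mild detergent mixture that need not hold every receptor active, so a ceiling does not worry me much. DMSO is matched, and 50 pM makes coincident receptors rare. AF488 gives a shorter Förster radius than Cy3B, so I should expect shifted peaks, but I am fitting the populations afresh.

The dye change also means exciting at 488 nm, where organic compounds and their impurities often fluoresce more than under green light. Any glow from the detergents will be in every sample. BINA goes into only one, at 200,000 times the sensor concentration. A femtolitre focus will contain about 6,000 BINA molecules, so even feeble emission from the compound, a contaminant or material gathered in micelles could matter. A protocol that works with Cy3B does not settle this.

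Would my corrections cope? Subtraction handles a modest, steady background if it is measured for that condition, but it comes after bursts have been selected. A 0.16 ms gap corresponds to about six thousand photons per second. As background approaches that rate, the search starts extending real bursts and accepting false ones. Alternating excitation lets me reject events without an acceptor, but cannot remove stray photons from a real receptor's burst.

Those photons would probably land mostly in the donor channel, broadening the distribution and, if undercorrected, lowering apparent FRET. Activation also lowers FRET in the usual flytrap reorientation sensor. I could therefore credit BINA with an optical artefact, and all three replicates would agree.

I do not know that BINA will be bright enough to do this, but finding out takes minutes and I have one aliquot. Before thawing, I will record the complete glutamate buffer with and without BINA, using the planned powers and burst search. If both are quiet, I will proceed as written. Otherwise, the sensor stays frozen until the BINA blank is under control.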